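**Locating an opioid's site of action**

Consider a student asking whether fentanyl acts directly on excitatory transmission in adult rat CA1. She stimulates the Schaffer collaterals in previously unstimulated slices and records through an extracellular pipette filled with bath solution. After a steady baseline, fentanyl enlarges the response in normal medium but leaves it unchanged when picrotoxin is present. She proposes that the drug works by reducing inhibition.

Whole-cell experiments call for 100 µM pipette spermine, even at −70 mV, because polyamine washout can inflate AMPA currents and mask direct enhancement by δ agonists or tianeptine, which apparently relieve polyamine block. Her electrode, however, is extracellular. The neurons keep their polyamines, so no supplement is needed.

She should normalise responses to baseline, compare the two conditions as usual, and report that loss of enhancement under GABA-A blockade supports disinhibition. Laboratories differ over direct enhancement, particularly by µ agonists, so repeat this comparison for each new drug or preparation.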